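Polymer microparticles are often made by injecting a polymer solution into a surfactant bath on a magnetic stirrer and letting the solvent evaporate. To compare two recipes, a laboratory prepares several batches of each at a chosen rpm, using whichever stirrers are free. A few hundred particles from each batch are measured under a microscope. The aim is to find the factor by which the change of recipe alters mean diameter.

Each particle begins as a droplet whose size depends on the agitation actually delivered, which the rpm setting does not measure. Treating recipe and instrument as multiplying factors gives, for each batch:

log(mean diameter) = baseline + F(recipe) + S(stirrer) + error.

If recipe A is made on stirrer 1 and B on stirrer 2, the expected difference is [F(B) − F(A)] + [S(2) − S(1)]. Replication shrinks the error but leaves the second bracket intact. Matching the dials does not make it zero. The approximate 1/rpm law cannot bound it either, because instruments may differ in more than speed. It can reach about 0.3 in natural logs, or a third in diameter, although evidence is sparse and each pair needs measuring.

The bracket cancels when both recipes share a stirrer. Therefore, use one instrument, with the vessel, bar and needle fixed. If two are necessary, make three batches of each recipe on each, and add a recipe × stirrer term. Exponentiate the recipe difference within each stirrer, and report both ratios if they disagree.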